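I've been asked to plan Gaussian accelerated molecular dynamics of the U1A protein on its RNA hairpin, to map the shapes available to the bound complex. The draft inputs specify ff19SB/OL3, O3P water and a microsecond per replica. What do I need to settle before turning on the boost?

Normally I'd judge success by how much ground the runs cover, but unfolding covers ground too. In unboosted RNA-protein simulations, polarizable O3P with ff19SB/OL3 disorganizes some proteins within hundreds of nanoseconds, beginning with termini and long loops. I can't assume boosted runs escape that. Even fixed-charge OPC disrupts some intricate RNAs and the L1 stalk interface in microsecond runs.

I'll trace native protein, interface and RNA contacts throughout, inspecting as probable damage any repeated, lasting loss that matched SPC/E replicas lack if I add OPC. First I'll rebuild with ff14SB/OL3 in fixed-charge SPC/E and matching ions.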